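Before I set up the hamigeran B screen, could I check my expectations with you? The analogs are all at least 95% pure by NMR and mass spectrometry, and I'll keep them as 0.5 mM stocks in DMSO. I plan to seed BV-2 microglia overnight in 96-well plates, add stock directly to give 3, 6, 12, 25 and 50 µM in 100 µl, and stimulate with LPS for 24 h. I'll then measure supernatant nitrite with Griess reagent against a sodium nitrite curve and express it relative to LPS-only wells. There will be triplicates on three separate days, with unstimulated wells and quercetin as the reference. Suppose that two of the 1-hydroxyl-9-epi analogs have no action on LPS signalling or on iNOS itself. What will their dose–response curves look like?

Your treated wells will differ from the LPS-only wells in solvent as well as compound. From a 0.5 mM stock, 3, 6, 12, 25 and 50 µM require 0.6, 1.2, 2.4, 5 and 10 µl per 100 µl, giving 0.6% to 10% DMSO. Your reference wells contain none, so its effect will not cancel, and it rises exactly in step with dose.

That is enough to matter. DMSO can dampen LPS-induced nitric oxide production at around 1–2%, and 24 hours at 5–10% should severely damage or kill BV-2 cells. Damaged cells make less nitrite, which the Griess assay cannot distinguish from specific inhibition. The analogs might add toxicity of their own, but the solvent alone is sufficient. Neither the unstimulated wells nor quercetin would expose this, and repeating on three days would reproduce it.

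Expect both inactive analogs to give convincing, nearly identical inhibition curves. As rough estimates, nitrite will be near or slightly below control at 3 µM, noticeably reduced at 6–12 µM, very low at 25 µM and around background at 50 µM, with a false IC50 somewhere around 10–20 µM.

Before screening, make stocks of about 50 mM if solubility allows, and hold DMSO at 0.1% in every well, including the LPS controls. Stocks of 10 mM with a constant 0.5% would also be workable. Measure viability on the same cells after removing the supernatant. With those changes, inactive and non-toxic analogs should give flat curves near 100%.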